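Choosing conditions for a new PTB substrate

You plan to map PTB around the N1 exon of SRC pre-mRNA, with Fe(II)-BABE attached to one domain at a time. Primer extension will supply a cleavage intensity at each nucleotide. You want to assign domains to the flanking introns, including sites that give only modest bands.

Include a nuclear extract condition from the start, since a buffer-only design could miss a clearer map. Dilute HeLa extract supports specific PTB cleavage of FAS pre-mRNA. Better contrast has been noted there only in passing, and needs checking on SRC.

Pair each purified reaction with one containing 9% extract, 1 mM ATP and 20 mM creatine phosphate. Match the RNA (0.1 µM) and conjugate (0.9 or 1.2 µM), and process the pairs together. Normalize to invariant bands, then divide by a mock-conjugated, cysteine-free control made in the same mixture.

If ratios fall between 1.2 and 2, replicate them, as weak cuts sometimes vary.

If neither condition gives strong cuts, confirm that the variants are active. Slight evidence suggests that long pyrimidine tracts holding many PTB copies can map poorly, and absent cuts don't exclude binding.

If extract shifts the cuts, test them with domain or RNA-site mutants before choosing.

If the positions agree, select extract when it gives repeatably better contrast, and otherwise retain the purified setup.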